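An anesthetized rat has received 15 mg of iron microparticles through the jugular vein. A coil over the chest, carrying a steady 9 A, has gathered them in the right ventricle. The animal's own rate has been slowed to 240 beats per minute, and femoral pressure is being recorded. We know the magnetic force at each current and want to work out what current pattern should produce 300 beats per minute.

Each captured pressure beat probably begins with an impact, although this mechanism is inferred. Neglecting drag, force F pulling mass m across gap d gives arrival speed v = √(2Fd/m). A holding current keeps d near zero, so even large forces produce almost no impact. A short pause likewise allows little loosening. Both retain particles while nearly eliminating capture.

The field must therefore vanish for most of the 200 ms cycle. Start with square 18 A pulses for 40 ms, followed by 0 A for 160 ms. Release also permits some washout, which must be accepted.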